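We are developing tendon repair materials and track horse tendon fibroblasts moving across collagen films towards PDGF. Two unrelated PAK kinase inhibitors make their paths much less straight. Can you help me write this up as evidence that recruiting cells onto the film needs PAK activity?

Hold that claim until you know whether the defect survives PI3K inhibition. Either compound could turn PAK into an inactive scaffold that boosts PI3K and obscures the cue. Evidence is inconsistent across labs and may not extend to horse cells, so measure phospho-AKT, cortactin rings and spreading first.

Next, compare PAK inhibitor with vehicle, both with and without 10 µM LY294002, scoring straightness in a gradient minus straightness without one. Verify both drugs' action and that LY294002 alone spares the response. If co-treatment restores it, PAK catalysis is dispensable for that response under those conditions.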